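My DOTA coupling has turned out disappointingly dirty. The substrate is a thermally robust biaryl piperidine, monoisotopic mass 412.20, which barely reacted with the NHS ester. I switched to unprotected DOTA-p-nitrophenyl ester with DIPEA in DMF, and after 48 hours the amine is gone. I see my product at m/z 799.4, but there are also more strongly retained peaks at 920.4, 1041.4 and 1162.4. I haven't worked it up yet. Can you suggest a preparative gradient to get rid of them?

Keep them, because they look like recoverable product. Your conjugate has a neutral mass of 412.20 + 386.18 = 798.38, and each later peak adds another 121.02. That fits one, two and three p-nitrophenyl groups on the chelator. Even a perfect gradient would discard all the conjugate held in those forms.

Stir the reaction at 70 °C for 3 hours with the DIPEA still present, as these groups are heat-labile. Don't evaporate or add TFA beforehand, which should slow their removal.

Then inject a cooled sample. You want 799.4 to increase and the other three to disappear. Go by those ions, since excess reagent also produces free p-nitrophenol. If any remain, heat further and check each hour, stopping if the product starts to degrade. There is little evidence on how much yield this adds, so compare your two traces, allowing for the adducts' extra UV absorbance.

Finally, cool, remove the DMF and purify on C18 with water/acetonitrile containing 0.1% TFA. Locate p-nitrophenol at 317 nm. Lyophilize the fractions that reach 95% purity and show no adducts or metal complexes.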